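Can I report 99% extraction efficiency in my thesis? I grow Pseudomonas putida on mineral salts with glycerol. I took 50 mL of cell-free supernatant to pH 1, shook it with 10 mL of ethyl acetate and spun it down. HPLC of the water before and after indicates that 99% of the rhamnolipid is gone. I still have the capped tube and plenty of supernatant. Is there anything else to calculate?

You have measured removal from water, which can be nearly complete even when only half the product reaches the solvent.

Look between the layers in your tube. At pH 1, you may well find a band of material, probably protein and peptide, that seems to hold rhamnolipid. This interphase also develops with too little acid, so pH needs to hit a target.

Run the ethyl acetate phase on the HPLC too, then calculate:

Recovery = (organic concentration × organic volume)/(starting concentration × starting volume).

Measure that organic volume, because a good part of your 10 mL dissolves in the water. Use the measured aqueous volume for your removal figure as well. Removal minus recovery estimates the trapped share.

Next, repeat with another 50 mL at pH 3.0. If you go below that, come back up with NaOH before adding the 10 mL of solvent. Shake for half an hour, spin, and recalculate.

Support for pH 3 is limited to one minimal-medium system. Confirm it with triplicates at pH 2, 3, 4 and 5, favoring high recovery and a clean boundary.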